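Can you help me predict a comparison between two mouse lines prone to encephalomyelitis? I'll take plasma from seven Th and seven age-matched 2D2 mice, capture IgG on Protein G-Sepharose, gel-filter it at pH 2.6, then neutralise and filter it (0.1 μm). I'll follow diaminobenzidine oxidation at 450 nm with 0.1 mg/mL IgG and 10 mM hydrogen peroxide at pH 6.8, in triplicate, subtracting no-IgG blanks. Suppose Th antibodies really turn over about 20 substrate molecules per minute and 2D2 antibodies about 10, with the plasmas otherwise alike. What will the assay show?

The Th preparations should oxidise diaminobenzidine about twice as fast as the 2D2 preparations, with both clearly above the no-IgG blank.

At 0.1 mg/mL, IgG is about 0.67 μM. If your turnover figures apply per antibody at these substrate concentrations, the initial rates will be about 13 μM per minute for Th and 7 μM per minute for 2D2. Taking a rough extinction coefficient of 3,000 per molar per centimetre, that means approximately 0.04 and 0.02 absorbance units per minute in a 1 cm path. Both are easy to measure over a few minutes, and 10 mM peroxide will barely be depleted.

Because these turnovers are low, it is reasonable to ask whether a trace of a much faster blood enzyme could supply the signal. It would have to stay with the IgG through Protein G capture and washing, survive pH 2.6, and emerge in the same size fraction. The acid step disrupts noncovalent complexes and dissociates haemoglobin and catalase, largely destroying their native activity. Myeloperoxidase is sturdier and similar in size to IgG, but it starts at very roughly one ten-thousandth of the IgG concentration or less, and Protein G should deplete it much further. Your plasmas are also otherwise alike and are processed identically, so any residue would add a similar small rate to both groups. It could nudge the ratio towards one, but it would not create the difference and is very unlikely to hide it.

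Fit the early linear part of each trace, subtract the blank slope, and average the triplicates to obtain one value per mouse. Comparing seven with seven should resolve a twofold difference unless variation between animals is large. Expect group means near 20 per minute for Th and 10 for 2D2, reflecting the activity of the antibodies themselves.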